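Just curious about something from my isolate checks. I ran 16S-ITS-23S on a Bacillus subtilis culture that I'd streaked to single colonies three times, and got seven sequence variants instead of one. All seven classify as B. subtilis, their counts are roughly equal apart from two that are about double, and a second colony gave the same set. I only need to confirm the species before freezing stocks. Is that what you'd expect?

Yes, that's what you'd expect from a pure culture. B. subtilis usually carries about ten rRNA operons, and the copies differ slightly, especially in the ITS, where some contain tRNA genes and others don't. Accurate long reads resolve those copies as separate variants.

Your counts fit nicely. Five variants present once and two present twice would make nine operons, which is reasonable for this species, although PCR bias makes that an approximate count. Getting the same set from a second colony after three rounds of streaking is good evidence of purity, since a mixture would tend to give different variants or proportions between colonies.

The only caveat is that close relatives, such as B. spizizenii, B. inaquosorum and B. velezensis, have very similar rRNA genes. Check that your database includes them and that your variants match B. subtilis best, ideally at well over 99% identity across the full length. That is enough for routine stocks. If the hits are tied, or the exact name matters for a publication, Sanger sequence gyrA or rpoB. A deposit or regulatory submission would justify a genome sequence compared with the type strain.

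You can go ahead and freeze now:

- Grow one of the colonies you checked in LB at 30 to 37 °C, with good aeration, to late exponential phase. Avoid leaving it standing, as B. subtilis lyses readily when short of oxygen.
- Mix the culture with an equal volume of sterile 40% glycerol to give 20% final, and store it at −80 °C.
- Make several vials, keeping one as an untouched master, and scrape from the working vial without thawing it.
- Streak from one vial after a few days to confirm recovery and uniform colonies.

Save the seven sequences and their proportions with the stock record, because they make a handy fingerprint if you ever suspect a mix-up.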